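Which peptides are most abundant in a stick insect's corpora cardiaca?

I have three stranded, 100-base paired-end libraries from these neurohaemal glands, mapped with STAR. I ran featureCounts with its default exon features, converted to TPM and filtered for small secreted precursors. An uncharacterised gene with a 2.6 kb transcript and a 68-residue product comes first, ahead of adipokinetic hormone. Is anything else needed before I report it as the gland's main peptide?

Best answer: Open that gene in a genome browser and see where the reads sit. Only about 200 of its 2,600 bases encode the precursor. If the pile is over a long 3′ UTR and the coding sequence (CDS) is nearly bare, its TPM greatly overstates the peptide-coding RNA. Exon counting includes UTRs, and length normalisation merely averages the deep and shallow parts together.

Then redo the ranking for all candidates. Verify their CDS boundaries against your alignments, sum per-base coverage across each CDS with overlapping mates counted once, and divide by CDS length. Split multimappers fractionally. Rescale so that all coding genes total one million in each library, and sort by the three-library average.

Look at the new front-runners too, especially over their mature peptide regions. If your gene stays first with solid coding coverage, report it as the leading candidate. If it sinks once UTR reads are excluded, use the lower position.

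Nobody knows how common this is, and the fix has not been benchmarked. Calling anything the main peptide really needs mass spectrometry.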